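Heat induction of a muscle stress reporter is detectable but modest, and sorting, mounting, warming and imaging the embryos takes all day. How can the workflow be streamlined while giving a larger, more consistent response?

I'd heat the embryos in batches, unmounted and without tricaine, let them recover in the incubator, and mount them only for a single endpoint image. If you now mount them in tricaine before warming, suspect that first. Mild heat appears to induce the hspb11 reporter by increasing muscle activity, so anesthesia during just the heating hour can abolish the response. Other muscle reporters may differ. Otherwise, a modest response most often comes from slow or uneven warming, or from imaging before the fluorescent protein has accumulated.

Assuming zebrafish at 1 to 2 dpf, I'd try this:

- Sort once, the day before. Use embryos from a 30 minute spawning window. Crossing homozygotes to wild types, if you have them, removes carrier sorting and equalizes copy number.
- Make the temperature step abrupt. Move embryos in mesh strainers into E3 already at 38°C in a water bath, hold for an hour, then return them to 28.5°C. Check the temperature of the medium itself. A thermocycler with two or three embryos per 100 µl is handier for comparing conditions.
- Shock late in the afternoon and image the next morning. Ordinary GFP persists well overnight. For a destabilized reporter, start with 3 to 4 hours of recovery.
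- Skip embedding. Anesthetize only for imaging, lay dechorionated embryos on their sides in molded agarose grooves and photograph several per field at a fixed exposure.
- Measure only the trunk. Use a Fiji macro to exclude the yolk and subtract background, since both compress the fold change.

Run one pilot comparing 37, 38 and 39°C for an hour against identically handled controls at 28.5°C, with about 12 embryos each. Add 37°C and control groups in tricaine for that hour to see whether it blocks your reporter. Image at 4, 8 and 18 to 24 hours, then choose the condition with the best separation that leaves morphology and touch responses normal. If variation dominates, keep embryos in individual wells and normalize each to its own image taken before heating.

If every condition stays modest, check the endogenous transcript by qPCR about an hour after the shock. Strong induction points to a limitation of the reporter, such as high basal fluorescence. Weak induction in unanesthetized embryos suggests that heat is a poor stimulus for this gene, and overnight galantamine, also without tricaine, may work better if it responds to muscle hyperactivity.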